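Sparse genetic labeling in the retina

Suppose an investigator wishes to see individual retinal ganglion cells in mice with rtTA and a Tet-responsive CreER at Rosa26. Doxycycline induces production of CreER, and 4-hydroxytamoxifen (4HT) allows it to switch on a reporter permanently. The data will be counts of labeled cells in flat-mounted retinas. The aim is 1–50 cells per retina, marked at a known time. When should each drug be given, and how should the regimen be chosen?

Start doxycycline on embryonic day 2 to 4 (E2–E4), counted from the plug, and give the mother a single intraperitoneal 4HT injection at E10–E12.

The start date matters most. Doxycycline begun after about E5 labels few or no ganglion cells, even with a sensitive reporter and a large 4HT dose. Pretreating for a few days and then escalating 4HT can therefore leave an entire series blank, and a visible pregnancy is already too late. The cause is unsettled: the Tet system may be silenced unless activated early, or a shorter exposure may build up too little CreER. Continuous exposure from conception (E0) or earlier gives dose-dependent labeling, but some recombination then occurs without 4HT.

The window is approximate, yield within it varies with dose, and some regimens label nothing, so a pilot comes first. Set up timed matings and choose a doxycycline amount to test: 0.5–2 mg/mL in water, 1.75 mg/g in food, or both. Assign mothers to starts at E0, at E2–E4 and after E5, holding the concentration and the 4HT dose and day constant. Include doxycycline-only litters for every schedule.

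Score labeled cells, since some reporters faintly stain axon bundles without recombination. Clusters can appear even with injection after E11 and should not be assumed to represent single events.

Labeled cells in a control mean that recombination on that schedule cannot be dated to the injection. Try less doxycycline or a later start within the window, then confirm that useful labeling remains. If even the E0 group given 4HT is blank, examine the doses, drug delivery, driver and reporter.

Recalibrate for each reporter. For other Tet-CreER loci, cell-type-specific drivers or non-neural tissues, the deadline is not established, so compare early and late starts there too.

Adopt a regimen with usable labeling and no cells in its matching controls, and breed enough animals to allow for about a third of retinas being blank.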